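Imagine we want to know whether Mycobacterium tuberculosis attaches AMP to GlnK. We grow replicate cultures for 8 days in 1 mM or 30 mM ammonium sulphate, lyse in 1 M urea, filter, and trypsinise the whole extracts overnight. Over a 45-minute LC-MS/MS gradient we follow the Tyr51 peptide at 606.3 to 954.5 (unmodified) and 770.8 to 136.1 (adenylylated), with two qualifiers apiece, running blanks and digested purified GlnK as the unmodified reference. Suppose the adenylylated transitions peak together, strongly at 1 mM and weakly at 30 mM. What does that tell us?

In this kind of targeted mass spectrometry, we select a peptide by its mass-to-charge ratio, break it, and record chosen fragments as it leaves the column. Attaching AMP adds 329 Da, which moves a doubly charged peptide up by 164.5, exactly the step from 606.3 to 770.8. The fragment at 136.1 fits protonated adenine released from that AMP. The bond to tyrosine is stable enough to survive an ordinary overnight digestion.

A whole-cell digest contains many thousands of peptides, so we should ask whether something else could give this peak. For a single transition it could, especially as the tyrosine immonium ion also falls at 136.1. But an impostor would have to share the parent mass, yield both qualifier fragments as well, all at one retention time, and happen to rise when nitrogen is scarce. Unrelated species that each match one transition would generally peak at different times, and our blanks cover carryover and reagent background. With three transitions peaking together, and the response we would expect of a nitrogen-signalling protein in replicate cultures, a chance match is too unlikely to change our reading.

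We conclude that M. tuberculosis does adenylylate GlnK, on the peptide containing Tyr51, the conserved site for modification in this protein family, and that the adenylylated form is much more abundant after growth in 1 mM ammonium sulphate than in 30 mM. The unmodified peptide, identified against our purified reference, lets us follow the remaining GlnK in the same runs. Comparing the ratio of modified to unmodified signal between conditions will show how far the increase reflects a greater share being modified, as distinct from more GlnK being made under nitrogen limitation.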